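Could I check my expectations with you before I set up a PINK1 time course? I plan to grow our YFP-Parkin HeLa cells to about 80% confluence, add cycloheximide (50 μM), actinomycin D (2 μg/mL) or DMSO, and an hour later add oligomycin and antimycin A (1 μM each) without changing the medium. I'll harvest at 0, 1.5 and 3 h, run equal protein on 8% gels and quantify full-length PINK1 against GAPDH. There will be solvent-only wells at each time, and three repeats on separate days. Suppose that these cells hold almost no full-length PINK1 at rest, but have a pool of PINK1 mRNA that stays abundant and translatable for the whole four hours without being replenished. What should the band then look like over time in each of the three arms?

Full-length PINK1 is normally made continuously, imported into mitochondria, cleaved by PARL and degraded. Oligomycin plus antimycin A collapses the membrane potential and stops that import, so newly made protein accumulates on the outer membrane. With almost none present at rest, the band depends on translation after damage, but it needs no new transcription while usable mRNA remains.

If this experiment gave a misleading answer despite clean solvent wells, one unseen step could be depolarisation itself. Should either inhibitor restore the potential, a missing band would reflect loss of the trigger and be mistaken for blocked synthesis. That would require enough repolarisation to restart import. However, antimycin blocks respiratory proton pumping at complex III, oligomycin prevents ATP synthase from sustaining the potential in reverse, and both stay in the medium. Neither cycloheximide nor actinomycin D bypasses those blocks, and the ATP they spare cannot drive an inhibited synthase. Such a rescue is very unlikely.

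Another unseen step is whether translation stops completely. A substantial leak would produce a band in the cycloheximide arm and suggest a pre-existing protein reserve. But 50 μM is about 14 μg/mL, which suppresses most cytosolic translation within minutes, and the drug remains present throughout. Any leak should give only a trace.

The band should therefore be barely detectable in all three arms at time zero. With DMSO, full-length PINK1, at about 63 kDa, should be evident by 1.5 h and stronger at 3 h. With actinomycin D, it should rise on much the same course, because the existing mRNA keeps supplying protein, although it could end somewhat lower if damage normally adds new transcripts. With cycloheximide, it should stay at or near baseline throughout, as should the solvent-only wells.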